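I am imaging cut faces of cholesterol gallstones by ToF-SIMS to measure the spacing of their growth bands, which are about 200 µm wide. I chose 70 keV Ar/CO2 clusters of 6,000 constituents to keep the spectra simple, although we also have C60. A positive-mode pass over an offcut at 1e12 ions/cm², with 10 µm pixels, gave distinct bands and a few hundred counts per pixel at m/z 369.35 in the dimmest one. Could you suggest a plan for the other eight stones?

Your present beam suits this job, and I would use it for all eight stones.

Choosing for gentleness causes trouble when the region of interest yields too few ions. The familiar example is grey matter in a single positive-mode pass over dried brain. Ar/CO2 can almost lose cholesterol there, 40 keV C60 gives more counts despite greater fragmentation, and water clusters are the first thing to try. Your dimmest band, however, already gives hundreds of counts per pixel. Relative counting noise is about 1/√N, or roughly 6% for 300 counts, and you have about twenty pixels across each band. A brighter beam would add little to a spacing measurement.

1. Prepare each face as you prepared the offcut, cutting through the stone's centre. Mount it level and clean the blade between stones, since relief and smearing can distort bands.

2. Keep the cluster setting. Energy per mass equals beam energy / (cluster size × mean constituent mass). Taking about 41 u for the mixture gives 70,000 / (6,000 × 41), or roughly 0.3 eV/u. That is above the level of about 0.2 eV/u below which yields drop.

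3. Measure the current before each stone and acquire one pass at the same dose and pixel size. Use your normal charge compensation, and make sure the brightest band does not saturate the detector.

4. Calibrate the mass scale and extract m/z 369.35 with the same window each time.

5. Draw several profiles perpendicular to the bands, measure the distances between successive maxima, and report the mean and spread for each stone.

6. Overlay each map on an optical image to exclude cracks and cutting marks.

If you later want to turn band brightness into concentration, you will need an independent assay, because the surrounding material affects ion yield. Band spacing can be read from the images you are already getting.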